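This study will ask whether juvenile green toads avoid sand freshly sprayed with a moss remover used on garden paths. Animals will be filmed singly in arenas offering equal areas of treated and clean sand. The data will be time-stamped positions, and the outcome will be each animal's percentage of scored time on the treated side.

The primary outcome will span 24 hours, with infrared overnight. Juvenile common toads divide their first hour about evenly even with pesticides they avoid over a day, and whether green toads do so is unknown. We will check by comparing each animal's first hour with its day, reading an early null as describing that hour only.

Positions will be scored every 15 minutes, which barely alters mean occupancy in common toads but can cost borderline significance. Our verdict will rest on full-day values of 100 × treated / (treated + clean) positions, tested against 50% by Wilcoxon signed-rank.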